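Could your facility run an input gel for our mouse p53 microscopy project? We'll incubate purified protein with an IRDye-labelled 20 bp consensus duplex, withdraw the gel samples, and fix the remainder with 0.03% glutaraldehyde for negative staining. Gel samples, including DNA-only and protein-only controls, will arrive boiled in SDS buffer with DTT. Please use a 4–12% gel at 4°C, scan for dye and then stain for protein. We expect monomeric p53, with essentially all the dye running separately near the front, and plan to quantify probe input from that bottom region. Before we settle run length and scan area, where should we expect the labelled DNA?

A 20 bp duplex weighs about 13 kDa with its dye and carries roughly forty negative charges. It is small and highly charged, so a 4–12% gel will barely sieve it, and free probe should travel with or close to the front. Mouse p53 should run far above it, at an apparent 50 to 53 kDa.

Could anything hold the DNA up with the protein? Glutaraldehyde at 0.03% is about 3 mM, ample to crosslink p53 subunits, but the gel samples are withdrawn before it is added. Binding to a consensus site can be nanomolar, yet it depends on folded core domains, which melt at a few tens of degrees above room temperature. Boiling in SDS and DTT should destroy that binding, and p53 does not form a covalent intermediate with DNA. Running at 4°C is unlikely to restore it while the protein remains coated in SDS. The dye might associate weakly with detergent, but one fluorophore should have little influence against forty phosphates.

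Boiling will also melt the duplex. On cooling, the strands may reanneal or, because consensus sites are nearly palindromic, fold into hairpins. That could give a doublet or a broad band, but all these forms remain near the bottom and can be integrated together. The DNA-only lane will show where they fall, and the protein-only lane will show any background from the loading buffer. The practical risk is simply letting something this fast run off the end.

I expect with high confidence that essentially all the labelled DNA will be at or near the front, well separated from monomeric p53. I would run the gel as planned, stop with the front about two centimetres from the bottom, and quantify that region, including the front itself, before staining.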